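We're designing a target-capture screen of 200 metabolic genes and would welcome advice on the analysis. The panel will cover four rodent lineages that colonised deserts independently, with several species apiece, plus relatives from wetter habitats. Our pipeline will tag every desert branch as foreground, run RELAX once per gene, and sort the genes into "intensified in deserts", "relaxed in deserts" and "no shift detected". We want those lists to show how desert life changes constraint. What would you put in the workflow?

The main addition I would make is a separate run for each desert lineage before any gene is assigned to a list. RELAX estimates one intensity parameter, K, for your entire foreground. If a gene is under stronger selection in one lineage and weaker selection in another, any single direction misdescribes one of them. Your intensified list could therefore contain genes that are significantly relaxed in some desert rodents. Even closely related families sharing a habitat can diverge like this. The difference might come from diet, or it might come from physiology.

Start by writing the four lineages into the pipeline configuration, before there are results to influence the grouping. Define one reference from the wetter-habitat branches and use it in every run for a given gene.

For each alignment, run your pooled test and four lineage tests. When one lineage is the foreground, assign the other three to neither test nor reference. Specify the reference explicitly, so that unlabelled desert branches do not fall into it by default. Do this for the whole panel, including genes with intact reading frames and those with no pooled signal.

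Apply a false discovery rate correction across the 800 lineage tests, and correct the pooled tests too. Then tabulate the five K values per gene, treating values below 1 as relaxation and values above 1 as intensification. Flag any lineage with a significant shift opposite to the pooled direction or to another lineage.

Add a column for verified frameshifts and premature stops. Inspect supposedly intensified genes with pseudogenes first, but do not infer loss from K, because functional genes can also be relaxed.

Use the pooled result to classify genes whose lineages agree in direction. Create a fourth list for genes with significant opposing shifts, and report those lineage by lineage with no desert-wide label.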